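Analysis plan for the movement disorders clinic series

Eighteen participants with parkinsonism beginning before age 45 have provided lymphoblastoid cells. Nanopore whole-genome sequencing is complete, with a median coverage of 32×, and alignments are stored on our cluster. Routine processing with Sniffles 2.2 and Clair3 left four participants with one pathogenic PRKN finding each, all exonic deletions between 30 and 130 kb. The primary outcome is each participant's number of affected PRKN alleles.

Before assigning any genotype, we will plot every participant's binned depth across PRKN and several megabases on both sides. Bin width will be chosen from normal regions so that ratios of 0.5, 1.5 and 2 stand clear of noise. Doubling the ratio to the diploid baseline gives copy number.

Participants with one call will meanwhile be listed as undetermined. A correct deletion call does not clear the other allele, where a larger event may have failed the depth filter that Sniffles applies above 50 kb.

A second pass will use `--long-del-coverage 1.5 --long-dup-coverage 1.1`, which can rescue such deletions. These permissive values have had little validation, so we will run known positives and require depth and junction evidence for additions. Large gains may escape even tuned calling on realigned reads. We will define them by depth and reject calls with mismatched boundaries.

Variant pairs will be phased by reads or, failing that, optical mapping. A monoallelic classification will require normal dosage at all other exons and no credible second variant from relaxed or small-variant calling.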